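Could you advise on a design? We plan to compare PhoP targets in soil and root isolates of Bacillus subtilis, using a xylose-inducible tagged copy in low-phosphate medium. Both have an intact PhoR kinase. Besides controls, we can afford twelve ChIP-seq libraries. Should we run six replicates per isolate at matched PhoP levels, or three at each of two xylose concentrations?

Your first option fixes the supply of a regulator but leaves its activation to each host. Any difference in activation then recurs in every replicate and looks like a difference in targets.

Some regulators are phosphorylated about fivefold more in one strain than another, which can conceal sites on either side. You might mistake that for adaptation of the binding sites to life on roots. Findings vary between laboratories, and for your PhoP this is only a suspicion to check.

Take the second design, since equal abundance cannot guarantee comparable lists. Give both isolates a low dose that yields clean peaks and one about four times higher. Measure phosphorylation at both by Phos-tag, keeping extracts cold and unboiled. Accept sites as shared when each isolate passes at either dose. Finally, set peak counts aside and read each site's enrichment against phosphorylation, with promoters apart from the rest.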